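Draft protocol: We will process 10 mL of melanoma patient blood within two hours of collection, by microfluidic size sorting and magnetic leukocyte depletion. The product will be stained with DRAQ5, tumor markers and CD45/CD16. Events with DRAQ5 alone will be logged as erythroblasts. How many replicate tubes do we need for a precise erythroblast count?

Comments: Deterioration in storage is little concern with blood this fresh.

Before choosing replicates, notice that one class is defined by elimination. Such a class collects everything the reagents cannot bind, including things that aren't cells. Here, bare nuclei can sort with cells by size, escape the beads for lack of surface antigens, and take up DRAQ5. They can make up about half the background, far more than erythroblasts, so replicates could give you a precise count that is severalfold too high. Revise as follows.

1. Add fluorescent concanavalin A, glycophorin A and CD41. Titrate the lectin on intact cells and isolated nuclei, since it also binds cell surfaces.
2. Exclude tumor-marker-positive events. Score lectin-positive, lineage-negative events as bare nuclei, confirming in brightfield that they lack cytoplasm.
3. Require glycophorin A alone for erythroblasts, CD45/CD16 alone for leukocytes, and continuous CD41 alone for megakaryocytes. The four classes can cover over 90% of background.
4. Choose the replicate number from the tube-to-tube variation in confirmed erythroblasts per milliliter.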